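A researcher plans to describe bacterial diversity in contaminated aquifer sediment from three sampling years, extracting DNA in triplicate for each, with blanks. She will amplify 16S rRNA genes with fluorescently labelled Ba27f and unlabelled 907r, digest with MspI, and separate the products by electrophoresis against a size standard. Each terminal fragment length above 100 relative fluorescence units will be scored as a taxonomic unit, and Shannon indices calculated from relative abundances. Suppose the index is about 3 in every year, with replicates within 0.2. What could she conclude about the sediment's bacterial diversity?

I'll follow a gene from the sediment to the index. Its cell has to lyse and its sequence has to match the primers, so some lineages are lost early. After MspI digestion, only the piece carrying the labelled primer remains visible. All that survives of the organism's identity is the distance to its first CCGG site.

That step worries me because related species commonly share the site, and unrelated ones can give the same length by chance. Aquifer sediment plausibly holds hundreds to thousands of taxa, while the run offers only several hundred distinguishable lengths, unevenly occupied, and typically shows a few dozen peaks. Merging is therefore the expected outcome. If each peak hides just three equally abundant taxa, Shannon diversity falls by ln 3, or about 1.1, far more than the 0.2 spread among replicates.

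Next I follow the fragments to the detector. If summed peak heights were roughly 10,000 to 20,000 units, the cutoff of 100 would discard anything below about 0.5 to 1%. The rare taxa, which together may be a large part of the community, either vanish or are counted within other peaks. Incomplete digestion can add a few false peaks, but nowhere near enough to compensate. Using natural logarithms, an index of 3 corresponds to 20 equally abundant fragments, and even 50 perfectly even peaks would give only 3.9. Replicates agree because they undergo the same losses.

I would conclude only that the diversity of the dominant terminal fragments is reproducible and similar across years. The sediment's bacterial diversity is probably substantially higher, perhaps by a rough 1 to 3 Shannon units, and it could have changed without moving this index. Equal indices also don't imply the same organisms. She should compare the peak patterns for shifts among dominant groups, and sequence 16S amplicons from the same extracts at matched depth to assess diversity itself.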